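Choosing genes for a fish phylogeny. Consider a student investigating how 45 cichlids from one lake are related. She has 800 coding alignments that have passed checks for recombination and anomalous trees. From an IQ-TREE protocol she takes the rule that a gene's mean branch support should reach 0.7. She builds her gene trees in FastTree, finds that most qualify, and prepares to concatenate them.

Her threshold and her trees come from different programs. FastTree's SH-like supports tend to exceed IQ-TREE's SH-aLRT supports considerably, so weak genes can clear a borrowed threshold and leave the filter nearly idle. She should recompute the trees using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, average every internal support including zeros, and divide by 100. Only then does the rule apply. Keeping FastTree would require a new threshold calibrated against those scores. The discrepancy may differ in fishes, and comparing her two pass rates will reveal its effect.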